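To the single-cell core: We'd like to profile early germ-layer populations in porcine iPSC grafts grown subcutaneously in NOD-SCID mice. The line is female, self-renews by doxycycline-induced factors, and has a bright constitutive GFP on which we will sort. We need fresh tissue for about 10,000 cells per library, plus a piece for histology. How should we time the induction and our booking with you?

Mouse cells swamping the libraries is what most users ask about, but your GFP sort deals with that.

We would think harder about collecting a sample after its growth driver has been shut down. If the tissue remains reliant on that driver, each extra day of differentiation is paid for in material. In your system, a week without doxycycline can halve a tumor's diameter, leaving about an eighth of its volume, probably because engrafted cells still need the induced factors. A booking one month after withdrawal could find too little to sort.

Please grow the grafts first, with 2 mg/mL doxycycline in the water from injection until they approach 10 mm, staying within humane limits. Pencil in seven weeks, an estimate drawn from only one line. When a tumor gets there, start plain water and book us for seven days later. Measure daily, and call for an earlier slot if the diameter halves or reaches 5 mm.

Markers of all three germ layers can be present by the end of that week, which suits your interest in early populations. Confirm them in the reserved piece by staining for SOX17, smooth muscle actin and βIII-tubulin together with GFP.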